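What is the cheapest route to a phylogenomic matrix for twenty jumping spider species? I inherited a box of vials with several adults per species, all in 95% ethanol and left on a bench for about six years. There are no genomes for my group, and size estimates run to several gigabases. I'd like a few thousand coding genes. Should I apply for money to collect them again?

Matrices like that usually come from transcriptomes, assembled from overlapping pieces of expressed genes. Your spiders may well retain enough RNA despite the bench years, so test them before recollecting. Around 90% BUSCO recovery and thousands of shared single-copy orthologs are realistic.

Save vouchers, then blot a few whole animals, crush them over liquid nitrogen, and use 900 µl TRIzol plus 8 µl glycogen apiece. Make amplified cDNA from the best extracts, sequence it and assemble. How often specimens fail isn't known, so include your oldest vial and hold back spares.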